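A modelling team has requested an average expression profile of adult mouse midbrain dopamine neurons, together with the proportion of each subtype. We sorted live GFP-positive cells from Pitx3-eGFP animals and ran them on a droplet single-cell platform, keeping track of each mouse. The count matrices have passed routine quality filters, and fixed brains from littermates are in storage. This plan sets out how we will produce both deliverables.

The obvious analysis would average every cell and read proportions from cluster sizes. Both outputs would mislead. The reporter includes neurons with little Slc6a3 (Dat), only about half of which express Th. Although they form roughly a tenth of labelled cells in place, they can outnumber the rest after adult dissociation and sorting.

We will therefore identify classical dopamine clusters by joint expression of Th, Slc18a2 and Slc6a3, and sum their counts within each mouse. Th-positive, Dat-low clusters will be delivered separately. Th-negative clusters with glutamatergic or GABAergic markers will be excluded from the dopamine profile.

Proportions will come from littermate sections spanning the midbrain and its midline, stained for GFP, TH, Slc6a3 and subtype markers. The average will be the sum of each included subtype's normalised profile multiplied by its tissue share among included cells.

Because the distortion's magnitude is uncertain, we will measure it as [s/(1−s)]/[t/(1−t)], with s the sequenced fraction and t the tissue fraction. Severe losses would prompt us to try nuclei, checked against sections in the same way.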